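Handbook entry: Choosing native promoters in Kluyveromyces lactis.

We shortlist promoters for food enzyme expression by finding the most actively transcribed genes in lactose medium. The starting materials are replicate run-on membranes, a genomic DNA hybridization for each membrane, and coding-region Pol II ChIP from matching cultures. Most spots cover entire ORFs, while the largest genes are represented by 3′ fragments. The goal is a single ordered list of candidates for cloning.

1. Divide run-on by same-membrane genomic DNA, normalize, and average. This handles probe differences, so do not also divide by length.
2. Convert log2 run-on and ChIP to z-scores over shared genes to make them comparable. Save the run-on log2 mean and standard deviation (SD).
3. Fit each assay against ORF length by lowess (20% span, wider if noisy). Fit each probe design separately, because labeling favors 3′ ends.
4. Calculate bias = run-on curve − ChIP curve. This is the essential step. Run-on can decline with length faster than ChIP, favoring promoters of short genes, and merely aligning the probe groups leaves that artifact intact.
5. Inspect the fold error, 2^(bias × SD), because support comes from one yeast platform and may not transfer to ours. Skip correction if the curves coincide.
6. Otherwise, rank by 2^[(run-on z − bias) × SD + mean], which retains the ChIP trend that we assume is real.
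7. Confirm that the trend now follows ChIP without an extra boundary jump, and compare Spearman correlations with H3K36me3 before and after as an independent check.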